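Dear colleague,

A biochemist would naturally assume that circular DNA still clinging to cohesin after cold salt washes has been fully loaded into that protein's ring. Yet a halfway complex clings too, and gets counted as fully loaded. Whenever the evidence can appear before the work is complete, we are liable to give too much credit.

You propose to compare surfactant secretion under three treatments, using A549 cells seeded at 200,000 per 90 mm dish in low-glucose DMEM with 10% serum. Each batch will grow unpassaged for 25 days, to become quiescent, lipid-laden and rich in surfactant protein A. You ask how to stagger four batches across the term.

Your description of a finished culture resembles that clinging DNA, since cells can satisfy it without delivering any surfactant. You could spend the term comparing treatments in cells with little output left. Unlike the halfway complex, though, your cultures would be past their best.

Their mature appearance comes with failing respiration and considerable death, probably through crowding. Phosphatidylglycerol synthesis has all but ceased by day 25, while secretion per unit protein is highest at roughly day 7. So start one batch each week. Give it serum-free medium with 0.5 µCi/mL carbon-14 acetate on day 5, harvest on day 7 however immature it looks, and check viability in an unlabelled companion well. All four batches will then fit into about a month.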